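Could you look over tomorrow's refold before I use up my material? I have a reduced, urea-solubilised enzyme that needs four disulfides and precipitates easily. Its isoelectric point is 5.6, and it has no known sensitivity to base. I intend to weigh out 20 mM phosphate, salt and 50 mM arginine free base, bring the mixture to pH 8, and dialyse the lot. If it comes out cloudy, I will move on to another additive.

A cloudy bag could make you reject arginine when your titration was responsible. Left alone, the free base takes this buffer to roughly pH 10–10.5, which may supply part of the protection.

Reverse your order: set the phosphate to pH 8, add the arginine afterwards, and simply note the reading. Acidify only a separate portion back to 8. Give each buffer its own cold bath and one small bag, then measure total recovered activity under identical assay conditions. Hold back the remaining enzyme until you know which wins, as this effect is not established across proteins.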